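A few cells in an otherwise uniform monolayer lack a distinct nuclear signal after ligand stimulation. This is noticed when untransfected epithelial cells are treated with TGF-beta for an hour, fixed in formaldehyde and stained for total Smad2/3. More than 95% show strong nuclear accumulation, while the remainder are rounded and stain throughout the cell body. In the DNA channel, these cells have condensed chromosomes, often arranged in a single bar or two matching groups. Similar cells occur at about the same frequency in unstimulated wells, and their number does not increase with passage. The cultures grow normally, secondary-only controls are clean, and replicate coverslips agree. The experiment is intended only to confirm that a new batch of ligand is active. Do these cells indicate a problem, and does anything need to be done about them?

No, these are normal mitotic cells, and nothing needs to be done about them. A single bar of condensed chromosomes is a metaphase plate, and two matching groups indicate anaphase or early telophase. Epithelial cells round up to divide and their nuclear envelope breaks down, so there is no intact nucleus in which Smad2/3 can accumulate. A few percent is an ordinary frequency for a growing culture, and it should be similar with and without an hour of ligand.

Strong nuclear accumulation in more than 95% of cells, compared with the unstimulated wells, shows that the new batch is active at the concentration used. If you want a number for the record, score interphase cells only, excluding mitotic figures by their DNA stain in both conditions. Save a pair of images at matched exposure with the lot number, and go ahead and use the ligand.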